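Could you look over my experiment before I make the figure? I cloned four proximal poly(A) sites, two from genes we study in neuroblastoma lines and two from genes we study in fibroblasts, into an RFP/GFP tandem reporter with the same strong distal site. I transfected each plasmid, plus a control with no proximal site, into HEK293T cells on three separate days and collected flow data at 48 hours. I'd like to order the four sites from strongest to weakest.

Your existing data suit that question. Transient reporters become a concern when you compare cell lines, because they can conceal differences that genomic integration would reveal. Although your sites come from projects on different cells, you measured all four in HEK293T. Transient transfection is adequate for ranking sites within one line, so go ahead with the normal analysis.

Gate on live, single, RFP-positive cells, applying the same compensation and thresholds across constructs. Calculate log2(RFP/GFP) per cell and take each sample's median. Subtract the median of the control transfected on the same day. Cleavage at the inserted site removes GFP from the transcript, so the highest score marks the strongest site.

Plot the three daily values and their mean for each construct, treating days as replicates. Check that GFP remains above background for your strongest sites, since two sites that both push it to the detection floor cannot be ordered. Then label the figure as relative site strength in HEK293T cells.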